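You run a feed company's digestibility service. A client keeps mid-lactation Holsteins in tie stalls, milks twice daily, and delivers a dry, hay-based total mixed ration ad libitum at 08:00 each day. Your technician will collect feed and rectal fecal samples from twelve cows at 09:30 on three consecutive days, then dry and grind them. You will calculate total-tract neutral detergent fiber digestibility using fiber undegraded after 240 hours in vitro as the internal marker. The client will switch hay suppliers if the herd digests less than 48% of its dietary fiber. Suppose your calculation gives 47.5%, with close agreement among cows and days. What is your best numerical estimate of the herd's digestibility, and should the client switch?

My calculation assumes that the marker eaten is fully recovered and that the feces I sample represent the whole day's output. Those conditions are best met with steady intake and samples composited around the clock. Here the cows get one delivery a day, and I sample at the same hour every time. The ratio of undegraded to total fiber in feces can cycle with meals and rumen outflow, so close agreement tells me little about bias. Twelve cows on one schedule could repeat the same error for three days.

It would take very little error to matter. Digestibility is one minus the marker's share of feed fiber divided by its share of fecal fiber. If the fecal share is just 1% too low in relative terms, 47.5% becomes 48%. A 4% shortfall makes it about 49.6%.

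The direction is harder to establish. Feces collected at 09:30 contain nothing from that morning's meal, and probably left the rumen the previous evening, when it held plenty of recently eaten, incompletely digested fiber. That would make my result low, although transit times are too uncertain for a firm correction. Incomplete marker recovery, including loss of fine fecal particles during filtration, would push the same way. Sorting a dry ration could add to this, because cows that leave stems eat less marker than my feed sample implies.

The 240-hour incubation is long enough, and three days should handle ordinary daily noise. Neither addresses the fixed sampling hour. I lean toward a modest underestimate, with uncertainty much larger than the half-point shortfall.

My best estimate is about 49.5%, plausibly 46% to 53%, and I would tell the client not to switch on this result. The upward adjustment is a judgment, and I put the chance that the herd really exceeds 48% at about two in three. Any future testing should composite feces across the full 24-hour cycle.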